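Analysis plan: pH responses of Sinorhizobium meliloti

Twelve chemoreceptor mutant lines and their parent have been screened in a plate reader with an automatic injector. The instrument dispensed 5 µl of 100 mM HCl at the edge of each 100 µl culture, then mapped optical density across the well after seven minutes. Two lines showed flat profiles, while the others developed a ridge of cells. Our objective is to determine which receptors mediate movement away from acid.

The density maps will be reported only as redistribution after bulk acid addition. Automated injection still delivers a bolus, here 4.8 mM after mixing, and may acidify the entire well. A flat profile is therefore compatible with intact gradient sensing. Replicate wells, salt injections and complemented lines would not resolve this. We will estimate the background shift by titrating fresh and spent medium.

Receptor assignments will rest on microscopy around a needle delivering 50 mM HCl at approximately 0.4 picoliters per minute into 270 µl, with bulk pH verified as unchanged. We will acquire at least three movies per line at 30 frames per second, spanning five seconds before insertion to 20 seconds after.

Following background subtraction, elongated tracks in 0.2-second projections will be counted near the tip. The primary outcome is 100 × count / mean preinsertion count, tested for a strain-by-time interaction by repeated-measures ANOVA. A motile, nonchemotactic line will control for flow.

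Combined deletions will be tested before any receptor is excluded. Lines with flat profiles but normal escape will be classified as able to sense the gradient.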